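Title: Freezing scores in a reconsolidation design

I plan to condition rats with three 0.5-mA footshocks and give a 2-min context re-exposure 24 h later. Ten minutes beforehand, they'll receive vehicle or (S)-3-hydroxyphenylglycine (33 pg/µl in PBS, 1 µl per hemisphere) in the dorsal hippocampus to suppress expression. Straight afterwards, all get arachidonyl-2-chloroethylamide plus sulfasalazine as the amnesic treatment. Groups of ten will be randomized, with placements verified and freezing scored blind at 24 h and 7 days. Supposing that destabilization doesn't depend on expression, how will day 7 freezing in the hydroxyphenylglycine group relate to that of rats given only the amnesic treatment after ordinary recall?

If destabilization doesn't depend on expression, re-exposure should make the memory labile in both groups. The amnesic treatment should then disrupt reconsolidation equally, leaving similarly low freezing on day 7.

That reading would mislead if hydroxyphenylglycine caused lasting memory loss by itself, since every rat receives the amnesic treatment and the two causes would look alike. It would have to damage the hippocampus or durably alter the trace. But 33 pg/µl is only about 0.2 µM before dilution in tissue, which is very low for this modestly potent metabotropic glutamate agonist. It is given once, a day after learning, and a small, soluble compound should clear locally within hours. Lasting impairment is therefore unlikely, and your supposition already predicts amnesia without it.

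The straightforward expectation holds. Hydroxyphenylglycine rats should freeze about as little on day 7 as rats given the amnesic treatment after ordinary recall, and the same should be true at 24 hours. Any difference from suppressed expression should be confined to the re-exposure session.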